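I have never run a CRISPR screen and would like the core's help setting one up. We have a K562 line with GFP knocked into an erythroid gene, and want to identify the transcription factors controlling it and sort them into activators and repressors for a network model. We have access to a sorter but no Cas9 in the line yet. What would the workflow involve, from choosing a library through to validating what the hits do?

I'd run a pooled CRISPRi screen with a transcription factor library and sort on GFP. CRISPRi works well in K562 and avoids cutting toxicity in its amplified regions. Cas9 knockout is better if partial knockdown proves insufficient, and CRISPRa finds factors the cells don't normally express. Allow four to five months.

- Introduce dCas9-KRAB by lentivirus, with a marker other than GFP, and sort a stable pool. Confirm that guides against your gene's promoter and a likely regulator, such as GATA1, shift GFP. You need room to see both increases and decreases, so try hemin induction if it is dim.
- Choose a library covering roughly 1,600 factors with five guides each, plus at least 250 non-targeting guides and your positive controls. Sequence it after amplification to check representation.
- Transduce two or three replicates at about 30 percent infection. For 8,500 guides, 30 million cells per replicate gives roughly 1,000-fold coverage. Select with puromycin, typically 1 to 2 µg/mL after a kill curve, and keep at least 9 million cells at each passage.
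- Sort around day 7, and again around day 12 if possible, since essential factors drop out with time. Collect the top and bottom 15 to 20 percent, aiming for 4 million cells each, and keep an unsorted sample. Gate on similar cell size so you don't simply select large and small cells.
- Amplify guides from all the recovered genomic DNA, sequence to about 500 reads per guide per sample, and compare bins with MAGeCK. Guides enriched in dim cells indicate candidate activators, and those in bright cells indicate candidate repressors.
- Retest 20 to 30 hits with two guides each, measuring knockdown, GFP and the gene's RNA in untagged cells.

For your model, these signs are net effects and may be indirect. Stain for CD235a to flag general differentiation changes, and check ENCODE's extensive K562 binding data. Reserve direct edges for factors supported by binding plus motif editing or a rapid transcriptional response to degron depletion. Even a direct activator hit could work by blocking a repressor that the screen misses, though how often this happens is unknown. If that distinction matters for a key edge, mutate its motif alone and together with a candidate repressor's motif, and see whether the double restores expression.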